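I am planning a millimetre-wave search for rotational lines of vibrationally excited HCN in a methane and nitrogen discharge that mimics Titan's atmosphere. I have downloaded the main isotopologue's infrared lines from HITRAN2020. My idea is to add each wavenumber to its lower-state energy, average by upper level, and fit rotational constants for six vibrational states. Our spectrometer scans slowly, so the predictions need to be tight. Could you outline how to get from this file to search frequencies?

Your frequencies depend most on each energy having the right upper J, so establish that before fitting. A database line can have a sound position, intensity and lower state but the wrong P/Q/R letter. It then enters the wrong average, displaced by roughly 3J cm⁻¹. Such lines can be common enough to defeat a median or a robust fit.

Trace the parent list through the reference codes. Pair fully assigned lines by exact lower state, wavenumber within 0.005 cm⁻¹ and intensity within a factor of two, at the same temperature and abundance. Leave branch, upper J and upper parity out of the match, and vary the tolerances to confirm unique pairs.

Count the upper labels that disagree, since the rate cannot be assumed for your bands. Resolve each by finding which trusted level with J′ = J″ − 1, J″ or J″ + 1 equals E″ + ν. Correct branch and parity, retaining the originals.

Now average, using empirical positions only. Fit the constants with the e and f components distinguished, and take differences between adjacent fitted levels as your search frequencies.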